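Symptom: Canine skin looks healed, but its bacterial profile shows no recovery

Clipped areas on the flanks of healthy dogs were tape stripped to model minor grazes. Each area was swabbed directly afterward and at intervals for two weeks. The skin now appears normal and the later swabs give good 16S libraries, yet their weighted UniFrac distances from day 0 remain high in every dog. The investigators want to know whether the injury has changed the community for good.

**Likely cause:** The day 0 swab may have been taken below the inhabited layers. Tape can remove nearly all the bacteria, leaving a profile made largely of reagent contaminants. Healthy regrowth will never approach that profile.

**Check:** Run 16S qPCR on the day 0 extracts and their blanks. If the loads overlap, the distances cannot show lasting change. Further sequencing or amplification will not restore a missing community. Stored swabs of intact skin allow a surface comparison, though that alone can understate recovery.

**Remedy:** Repeat with a reference depth chosen independently of the wound depth.

1. Test 0, 5, 10 and 15 strips on separate patches, and take the deepest level whose qPCR signal reliably clears the blanks. Add smaller increments if the signal disappears early. On human upper buttock, about 10 strips serves as the reference and about 15, where bacterial DNA becomes undetectable, as the wound. Those figures are tentative and results differ among labs, so let the canine pilot decide.
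2. On one flank, lay out three patches of about 2 cm² for intact skin, an intermediate depth and the chosen reference depth.
3. Sample each only once, directly after any stripping, with about 50 firm passes of a moistened swab. Repeated swabbing of one spot may deplete it or mix layers.
4. On the opposite flank, create one wound per visit without swabbing first. Use a fresh one on days 1, 3, 7 and 14, and sample intact skin to track drift.
5. Run air-exposed swabs in parallel and accept only baselines that exceed them. Validate pre-amplification if it is needed.
6. Recalculate weighted UniFrac against each dog's own surface and deep references, and present both curves.

**Interpretation:** Movement toward the deep reference is consistent with recovery even while distance from the surface stays high. Extend follow-up beyond two weeks before calling any change permanent.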